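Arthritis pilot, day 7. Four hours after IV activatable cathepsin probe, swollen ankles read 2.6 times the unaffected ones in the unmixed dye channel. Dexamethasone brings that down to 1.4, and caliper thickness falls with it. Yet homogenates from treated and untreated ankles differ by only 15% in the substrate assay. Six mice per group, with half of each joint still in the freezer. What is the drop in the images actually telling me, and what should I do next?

The drop probably reflects reduced probe delivery and retention, at least in part. Dexamethasone reduces vascular leak and swelling, so less probe reaches the joint even if cathepsin activity barely changes. Your images support an anti-inflammatory effect, but don't yet show enzyme suppression.

The homogenates could also hide a real difference. Lysis and acidic, reducing buffer measure enzyme the probe may never encounter, while bone and marrow dilute the synovial contribution. Normalizing per milligram of protein can also mask a loss of inflamed tissue, so first recalculate activity per joint.

Next, cryosection the frozen halves without decalcifying, image the probe before staining, and stain adjacent sections for CD68, cathepsin B and albumin. Less extravascular albumin supports reduced leak, while fewer macrophages with similar signal per cell suggests reduced infiltration. Save some tissue to repeat the assay with and without E-64, confirming that it measures cysteine cathepsins.

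The deciding experiment is to coinject a spectrally distinct, always-on tracer of similar size in the next cohort. If both signals fall together, delivery explains it. If the activatable-to-tracer ratio falls, activation is reduced too.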